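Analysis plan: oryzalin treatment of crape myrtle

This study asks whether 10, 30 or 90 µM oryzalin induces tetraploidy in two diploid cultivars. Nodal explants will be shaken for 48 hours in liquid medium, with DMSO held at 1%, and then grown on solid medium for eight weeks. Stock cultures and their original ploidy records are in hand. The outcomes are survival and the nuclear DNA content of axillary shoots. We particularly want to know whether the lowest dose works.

The lowest dose may yield only a few percent tetraploids, a level that shaking with solvent might reach unaided. How widely this happens is unknown, so testing yields against zero would risk a false claim of efficacy.

Reference group. Each cultivar will have a concurrent 0 µM arm with 1% DMSO and identical shaking and subcultures. All arms will be equally sized to leave at least 60 survivors. A reference arm without polyploids would then bound the background near 3/60, or 5%.

Measurements. Reference arms will receive the same flow cytometry as dosed arms, using one shoot per survivor. Tetraploids, mixoploids and octoploids will be distinguished, and stock will be retested for mixoploidy.

Primary contrast. Within each cultivar, we will calculate dosed minus reference tetraploid yield per starting explant, with a 95% confidence interval and Fisher's exact test. Yield per survivor, mortality and dose trend are secondary outcomes.

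Interpretation. A dose will be declared effective only if it clearly exceeds its reference. Otherwise its effect will be reported as unresolved, even if tetraploids were recovered.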